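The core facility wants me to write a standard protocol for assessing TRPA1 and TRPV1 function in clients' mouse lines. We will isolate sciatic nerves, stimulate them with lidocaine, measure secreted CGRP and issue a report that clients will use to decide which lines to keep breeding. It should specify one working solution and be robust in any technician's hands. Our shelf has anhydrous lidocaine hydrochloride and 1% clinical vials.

Most people would reach for the 1% vial, since it is ready-made and a strong stimulus sounds dependable. But it exceeds 30 mM, and at 30 mM even nerves missing both channels resemble wild type. The mutants secrete through a channel-independent route, and the controls secrete less than at 10 mM. We could end up certifying a null line as normal.

At 10 mM, loss of either channel cuts secretion by around 90%, and loss of both eliminates it. So my recipe will be 2.71 mg/mL of the anhydrous salt in synthetic interstitial fluid at pH 7.4. Technicians will collect a baseline, stimulate each nerve once for five minutes at 32°C, and subtract the baseline, with wild-type controls alongside.

To commission the service, I'll require a few double-knockout nerves to be nearly silent while wild types respond strongly. Otherwise we recalibrate the concentration. Clients looking for partial defects will need a known partial inhibition included, to show we can detect one.

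I'm fixing the working solution at 10 mM and prohibiting undiluted clinical vials.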